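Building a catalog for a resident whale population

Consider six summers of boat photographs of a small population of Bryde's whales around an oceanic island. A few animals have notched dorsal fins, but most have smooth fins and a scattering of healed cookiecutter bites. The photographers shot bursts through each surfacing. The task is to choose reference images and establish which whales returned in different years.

Retain every frame with readable detail, including distant, angled and finless views, along with clear views of unmarked animals. Healed bites are depressions and may show best as a whale approaches or departs. The broadside requirement used for fin outlines would discard this evidence, allowing one whale to enter the catalog twice.

Sort by surfacing and individual, then choose the best image of each body region for each side and angle.

For body marks, add focus (1 excellent, 4 moderate, 9 poor) to contrast (1 ideal, 3 reasonable, 9 poor). Sums of 2–4 are excellent, 5–7 good, 10 fair, and 12 upward poor.

For fins only, also add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). Here 4–6 is excellent, 7–9 good, 10–11 fair, and 12 upward poor. This grade never disqualifies a scar image.

Tabulate view, mark type, location and scar count. Matches require two agreeing examiners, a conspicuous feature, and multiple body marks if the fin is plain. The benefit of oblique views is unmeasured, so match a subset with and without them.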